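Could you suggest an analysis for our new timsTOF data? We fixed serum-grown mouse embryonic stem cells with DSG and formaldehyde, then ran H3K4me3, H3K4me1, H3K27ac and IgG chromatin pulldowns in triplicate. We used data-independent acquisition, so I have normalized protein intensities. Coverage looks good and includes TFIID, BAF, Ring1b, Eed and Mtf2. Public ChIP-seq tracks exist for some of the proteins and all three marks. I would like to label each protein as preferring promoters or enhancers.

The usual approach assigns promoters to whatever is higher with H3K4me3 and enhancers to whatever is higher with H3K4me1, but it is likely to mislabel Eed and Mtf2. Recovery depends on the marks across a protein's entire territory. Polycomb extends far around repressed promoters, through chromatin with similarly low amounts of both marks. Expect close scores, with PRC2 tipping toward a false enhancer label. This happens during the pulldown, so a different instrument cannot remove it.

Here is what I would do.

1. Average the intensities on a linear scale, and retain proteins enriched at least fivefold over IgG.
2. Give each a provisional label from the higher methylation pulldown, and list its H3K4me3/H3K4me1 ratio.
3. Match the table against a full list of PRC1 and PRC2 subunits, including accessory ones, and mark every match unreliable. This is the essential step. Read their enhancer labels as possible binding around repressed promoters. Flag Ring1b even if it favors H3K4me3, because the narrow margin is more predictable than its direction. Tight triplicates do not lift the flag, since they all measure the same chromatin.
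4. Leave other near ties as ambiguous. They need not indicate binding at both kinds of element.
5. Rank activity roughly as H3K27ac / max(H3K4me3, H3K4me1), for well-detected proteins only. The floor of about 0.1 used for emPAI does not transfer to intensities, so set your own. Low activity with a near tie is compatible with repressed promoters but is not proof.
6. Correlate binned ChIP-seq signal for each available protein with both marks, and view the full domains plus several kilobases on either side. Set the near-tie boundary from the margins of your incorrect labels. Report promoter and enhancer accuracy separately, both including and excluding Polycomb.

The pattern has been checked only under narrow conditions, so use that last step to confirm it in your workflow.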